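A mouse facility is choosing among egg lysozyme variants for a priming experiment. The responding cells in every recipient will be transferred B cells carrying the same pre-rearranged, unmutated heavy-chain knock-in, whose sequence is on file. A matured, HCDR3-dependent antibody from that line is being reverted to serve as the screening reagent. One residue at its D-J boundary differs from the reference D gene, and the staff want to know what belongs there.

A screening antibody should represent the cells available for priming. When recipients assemble their own junctions, trimming and nucleotide addition vary the boundary residue, and one ancestor may be atypical. That is when the commonest residue in unexposed repertoires is needed.

Here every responding cell inherits one finished junction. The starting distribution therefore contains a single residue, and the antibody's ancestor has the same heavy chain as the cells to be primed. Align the mature nucleotides to the knock-in sequence, use the residue it encodes, and screen as usual.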